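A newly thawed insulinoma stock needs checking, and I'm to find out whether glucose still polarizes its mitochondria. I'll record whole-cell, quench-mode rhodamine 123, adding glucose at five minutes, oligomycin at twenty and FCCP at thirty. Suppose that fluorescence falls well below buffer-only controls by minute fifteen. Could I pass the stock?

The sequence includes a drug that can affect the reporter itself, and such drugs can manufacture responses. Importazole, for instance, can overstate a nuclear import block by lowering the tagged protein's overall abundance. Here, oligomycin can dim mitochondria and imitate hyperpolarization, so interpreting its step would require mitochondria-free nuclear regions and a separate mitochondrial trace.

But the drug must be present to distort a reading, and my answer is complete five minutes before it arrives. Any dimming afterwards can't alter that comparison.

I could pass the stock. I'll use the usual whole-cell traces, divide by baseline, compare glucose with buffer at fifteen minutes, and report the fall as qualitative evidence of glucose-induced hyperpolarization.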